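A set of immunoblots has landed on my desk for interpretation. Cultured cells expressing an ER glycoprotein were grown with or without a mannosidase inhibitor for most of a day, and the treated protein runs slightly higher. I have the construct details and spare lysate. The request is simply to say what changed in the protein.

My instinct is to count mannoses at 162 Da each and see whether the total fits. Yet a fit would not identify the cause, because an uncleaved signal sequence of 20–40 residues also adds a few kilodaltons. EDEM1 is my reason for caution. Long kifunensine exposure can reduce its mobility even once the N-glycans have been taken off, so mannose cannot be the whole story there. Its already slow signal cleavage may be delayed, but that is unproven, and the behavior may not carry over to endogenous proteins or short treatments.

I will look up how efficiently this protein is cleaved. Efficient cleavage would leave mannose as my favorite explanation. Either way, the deciding experiment takes four lanes: denatured control and treated lysate, each undigested and fully digested with PNGase F, with the digests next to each other. A vanishing gap points to N-glycans. A surviving gap means something else contributes, possibly alongside mannose. Until then, I can report only slower migration, which could reflect glycan or polypeptide processing.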